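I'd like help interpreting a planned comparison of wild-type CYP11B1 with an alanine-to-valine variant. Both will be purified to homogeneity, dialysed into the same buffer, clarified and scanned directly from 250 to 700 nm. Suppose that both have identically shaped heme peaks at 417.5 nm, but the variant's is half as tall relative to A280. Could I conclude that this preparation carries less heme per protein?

A weak CYP11B1 spectrum makes me ask whether the protein had to undergo any chemistry to become visible, since molecules that fail such a step look absent. That happens in the CO difference assay: dithionite reduces only some of this enzyme, even with substrate present, and the rest cannot bind CO.

Your samples go straight from dialysis and clarification to the spectrophotometer. Ferric heme absorbs as it stands, so there is no conversion to fall short. Matching peak shapes also argue against a spin-state difference, and the substitution changes no aromatic residue.

So yes, that preparation would contain less heme per protein. Run the scans and report the two absorbance ratios.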